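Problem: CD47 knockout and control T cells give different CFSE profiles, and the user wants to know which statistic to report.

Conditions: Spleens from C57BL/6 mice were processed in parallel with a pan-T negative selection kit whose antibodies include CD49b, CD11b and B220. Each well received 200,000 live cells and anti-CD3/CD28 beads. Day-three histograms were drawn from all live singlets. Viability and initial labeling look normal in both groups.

Likely complication: The telling detail is that the kit relies on CD49b, CD11b and B220 to remove NK cells, while one group lacks CD47. Immature NK cells can lack all three markers, and a knockout spleen may hold a million or two. Knockout wells thus start with fewer T cells. The NK cells also divide, probably on T-cell-derived IL-2, and do so more in knockouts. No statistic from the pooled histogram separates these effects from a T-cell response.

Action: Identify the cells in both genotypes at both ends of the culture.

1. Reserve some of every isolate before adding CFSE, plus unfractionated spleen for setting gates.
2. Apply Fc block, then stain for viability, CD3, CD4, CD8 and NK1.1. Include CD122 or NKp46 if there is room. DX5 detects CD49b and will miss the escaping cells.
3. Report CD3+, CD4+ and CD8+ frequencies among all live singlets.
4. Select CD3−CD4−CD8− events and then their NK1.1+ subset. Compare both across genotypes as percentages of live singlets. Follow up any sizable NK1.1-negative remainder, which may contain CD122+ precursors or other lineages.
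5. Seed 200,000 divided by the CD3+ fraction. This matches T-cell input, although contaminants remain.
6. If carryover is unequal, consider anti-NK1.1 depletion or sorting CD4+ and CD8+ cells, applied to both groups and followed by another purity stain. Anti-NK1.1 takes out NKT cells too and spares precursors without the marker.
7. Repeat the panel on day three. Report division within NK1.1-negative CD4+ and CD8+ gates, since CD3 dims after stimulation.

Verification: The pooled divided fraction should equal (1 − f) × T + f × C, with f the contaminant share at harvest and T and C the divided fractions of T cells and contaminants. Gating cannot undo effects on neighboring cells, so confirm any difference after further purification. Supporting evidence is sparse, and neither the error's size nor these remedies have been established. Measure carryover with your own kit.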